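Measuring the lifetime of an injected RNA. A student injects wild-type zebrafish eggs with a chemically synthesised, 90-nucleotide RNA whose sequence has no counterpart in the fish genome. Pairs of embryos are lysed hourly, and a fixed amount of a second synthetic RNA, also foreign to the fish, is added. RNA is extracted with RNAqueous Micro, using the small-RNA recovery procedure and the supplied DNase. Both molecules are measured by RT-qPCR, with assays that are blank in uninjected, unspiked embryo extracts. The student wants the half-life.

Leftover genomic DNA inflates an RNA measurement when the primers can amplify that DNA. For endogenous genes in tiny samples, this is a reason to favour RNeasy Plus Micro over relying on the RNAqueous DNase, and to test for residue with a multicopy repeat.

Here, neither target occurs in the genome, and chemical synthesis leaves no DNA template to be injected with the RNA. Any fish DNA in the eluate offers these assays nothing to amplify, as the blank extracts confirm. The student should keep the present extraction and analyse the data in the usual way.

For each sample, calculate ΔCq = Cq(injected RNA) − Cq(added standard), which corrects for differences in recovery. Subtract the mean ΔCq at time zero to obtain ΔΔCq. With amplification efficiencies near 100%, the fraction remaining is 2^(−ΔΔCq). Plot its natural logarithm against time, using replicate embryo pairs. If the plot is straight, with slope −k, the half-life is ln(2)/k. Routine no-template controls and standard curves are sufficient support for the measurement.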